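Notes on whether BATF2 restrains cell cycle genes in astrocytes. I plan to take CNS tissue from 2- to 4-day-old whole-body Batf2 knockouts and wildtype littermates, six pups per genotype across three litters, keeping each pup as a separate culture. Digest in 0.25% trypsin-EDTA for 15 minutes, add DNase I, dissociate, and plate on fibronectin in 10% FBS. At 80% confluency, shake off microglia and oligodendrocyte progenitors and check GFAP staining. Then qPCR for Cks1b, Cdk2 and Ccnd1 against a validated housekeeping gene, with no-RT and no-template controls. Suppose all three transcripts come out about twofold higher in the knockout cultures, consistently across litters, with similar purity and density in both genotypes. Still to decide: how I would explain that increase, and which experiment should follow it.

A twofold rise that holds across three litters, with each pup cultured separately, is unlikely to be a quirk of one preparation. Matched purity and density remove the two obvious alternatives, a different cell mixture and different contact inhibition. All three genes promote cell cycle progression: cyclin D1 drives G1, CDK2 drives entry into S phase, and CKS1B helps degrade the inhibitor p27.

The knockout is whole-body, so could the cells be carrying over an effect of the animal they came from? That would need an outside signal that differed by postnatal day 2 to 4 and left a mark lasting through dissociation and roughly one to two weeks of division in the same serum-rich medium. Littermates share a mother, BATF2 is mainly an interferon-inducible factor with little to respond to in unchallenged pups, and most microglia are shaken off. These transcripts also follow current growth conditions closely. The astrocytes' own lack of BATF2 is much the likelier cause, and I will proceed on that basis.

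BATF2 is a bZIP protein that can pair with JUN and oppose AP-1 activity, and Ccnd1 is an AP-1 target. It could therefore act at these genes directly, or act upstream, with the three transcripts rising together because more cells are cycling.

My working explanation is that BATF2 normally restrains a cell cycle programme in astrocytes, and its loss releases that brake. The next experiment is an EdU pulse with Ki67 and GFAP co-staining, plus cell counts over several days, in cultures plated at equal subconfluent density, with the pup as the replicate. I expect a larger cycling fraction in the knockouts. BATF2 ChIP-qPCR at the three promoters, with knockout cells as the negative control, will then address whether the repression is direct.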